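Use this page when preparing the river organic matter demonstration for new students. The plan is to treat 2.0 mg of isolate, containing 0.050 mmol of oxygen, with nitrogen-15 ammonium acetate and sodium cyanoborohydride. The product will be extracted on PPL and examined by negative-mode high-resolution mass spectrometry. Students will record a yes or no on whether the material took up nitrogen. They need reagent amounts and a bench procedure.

When ketones in river organic matter are being estimated, the dose deserves a check, because excess reagent can lower the recovered nitrogen-containing signal and resemble an underdose. This exercise only has to show nitrogen uptake. That conclusion doesn't depend on getting the largest possible signal, so use the standard dose without a dose series.

1. Weigh two 2.0 mg portions into dry vials. One will receive solvent alone, so that native peaks aren't mistaken for products.
2. Under argon, add 39.0 mg of the labeled ammonium acetate in 1 mL of anhydrous methanol to the other. This gives the standard 10 equivalents per sample oxygen. Leave out molecular sieves, which cost carbon recovery for little gain.
3. Wait 30 minutes, then add 6.28 mg of sodium cyanoborohydride. These 2 equivalents reduce the imines to stable amines.
4. Leave both vials at room temperature for 48 hours. A longer reaction would sacrifice carbon recovery for conversion that you don't need.
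5. Evaporate the methanol and redissolve each residue in 250 mL of pH 2 water. Do this and the extraction in a fume hood, because acid can release hydrogen cyanide.
6. Extract each solution on its own 1 g PPL cartridge to separate the organic matter from the salts. Rinse, dry and elute with methanol, and collect the aqueous waste as cyanide waste.
7. Record both spectra with the same settings, so that they can be compared. Search for peaks 2.0287 Da above their precursors, which is the gain for one ketone labeled with nitrogen-15.
8. Require each product-to-precursor intensity ratio to stand clearly above the control's, using repeat controls to set the margin. This guards against chance matches. If the labeled peaks pass, record that the material took up nitrogen.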